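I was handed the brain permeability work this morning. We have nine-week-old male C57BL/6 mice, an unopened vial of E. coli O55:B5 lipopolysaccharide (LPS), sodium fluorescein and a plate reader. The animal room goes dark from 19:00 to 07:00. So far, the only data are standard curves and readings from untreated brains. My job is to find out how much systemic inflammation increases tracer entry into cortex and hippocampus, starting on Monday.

My instinct is to inject once and increase the dose until I see leak. The flaw is that I could reach lethality before getting a useful signal: 3 mg/kg tends to do very little, and 5 mg/kg can cause deaths. Two evenings at 2 mg/kg should give more reliable leak with hardly any losses, though the reason is untested.

That advice has a slender basis and other labs get varying results, so next week will be a small check of survival and separation from vehicle. First I will confirm that our animal approval covers it.

I will dissolve the LPS in PBS at 0.5 mg/mL, stay with this lot, and thaw each aliquot at most twice. The light cycle stays as it is. Morning injections would be convenient, but they produce little leak in these regions.

On Monday at 20:00, under red light, I will weigh the mice and give 2 mg/kg intraperitoneally, which is 100 µL for a 25 g mouse. Controls get PBS. On Tuesday at 20:00, I will repeat Monday's volumes. I will follow weights and humane endpoints throughout.

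On Wednesday at 20:00, each mouse gets 100 µL of 100 mg/mL sodium fluorescein subcutaneously. After 45 minutes, I will anesthetize it, collect serum, perfuse with cold heparinized PBS, and dissect, weigh and homogenize both regions. Tissue supernatants and serum diluted 1:200 each get an equal volume of 2% trichloroacetic acid and a night in the refrigerator.

On Thursday, I will centrifuge, dilute 1:1 in borate buffer, and read against standards. After dilution corrections, tracer per gram of tissue divided by tracer per microliter of serum gives uptake in µL/g.

If the groups overlap, I will check lights, timing and aliquot history before touching the dose. Cortical Nos2 and Tnfa can indicate lingering inflammation, but Evans blue would miss this small-molecule leak.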